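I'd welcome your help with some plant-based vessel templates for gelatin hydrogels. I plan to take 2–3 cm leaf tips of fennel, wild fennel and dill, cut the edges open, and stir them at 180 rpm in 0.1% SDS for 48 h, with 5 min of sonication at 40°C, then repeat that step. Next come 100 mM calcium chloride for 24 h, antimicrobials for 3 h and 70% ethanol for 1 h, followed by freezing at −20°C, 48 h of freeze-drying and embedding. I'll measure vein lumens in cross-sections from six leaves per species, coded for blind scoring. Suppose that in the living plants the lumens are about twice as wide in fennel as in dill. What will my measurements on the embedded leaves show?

Your measurements depend on whether the veins keep their shape, so it is worth asking whether four days in detergent, sonication and freeze-drying could tear or collapse them. To erase a twofold difference, processing would have to destroy most of the channels, or halve their width in fennel while sparing dill.

Neither is likely with this protocol. SDS removes membranes and proteins but does not dissolve the cellulose and lignin that define the channels. Xylem vessels are already dead, hollow tubes, reinforced to resist collapse under tension in the living plant. Your SDS is dilute, and sonication totals only ten minutes. Freeze-drying also avoids most of the capillary forces that crush air-dried tissue. Ice crystals may tear some thin-walled tissue around the veins, and the cut ends may fray, but the reinforced lumens should be much less affected. These are also closely related plants with similar leaf construction, processed identically, so modest shrinkage should be broadly shared. As a rough illustration, 10% shrinkage in fennel with none in dill would still leave a ratio of 1.8.

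Your embedded leaves should therefore show recognisable, mostly open vein lumens, with those of fennel about twice as wide as those of dill. Absolute widths may be slightly below the living values, and wild fennel's position cannot be predicted from what you have given, but six leaves per species should show the fennel–dill difference clearly.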